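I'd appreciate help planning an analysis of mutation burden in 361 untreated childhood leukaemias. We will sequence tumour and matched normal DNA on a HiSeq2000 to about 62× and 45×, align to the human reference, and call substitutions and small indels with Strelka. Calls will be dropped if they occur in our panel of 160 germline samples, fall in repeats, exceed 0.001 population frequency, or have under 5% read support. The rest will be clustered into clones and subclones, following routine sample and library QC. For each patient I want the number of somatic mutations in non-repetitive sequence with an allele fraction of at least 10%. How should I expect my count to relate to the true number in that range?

I first wonder whether the depth is enough. At 62×, a mutation at 10% gives about six supporting reads, and roughly one in eight will have three or fewer. I would therefore lose some near the boundary, particularly indels, while sampling would move others across the threshold in both directions. Clonal heterozygous mutations in a blast-rich sample should have roughly 25 to 30 reads and be found almost completely, so the loss becomes large only when much of the burden lies near 10%.

I also consider leukaemic cells in the matched normal, since Strelka can reject true mutations seen there. Several percent contamination could matter, but a usual remission sample contains far less. I would only worry about normals taken from blood or saliva at diagnosis.

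Finally, these leukaemias have few mutations, so false calls could weigh heavily. However, random errors rarely reach six reads, and the matched normal, panel and repeat filter remove most inherited variants and recurrent artefacts.

I would expect your count to track the true number closely, probably falling short by roughly 5 to 15%, with larger shortfalls in low-purity or strongly subclonal cases. The plan suits the quantity you want.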